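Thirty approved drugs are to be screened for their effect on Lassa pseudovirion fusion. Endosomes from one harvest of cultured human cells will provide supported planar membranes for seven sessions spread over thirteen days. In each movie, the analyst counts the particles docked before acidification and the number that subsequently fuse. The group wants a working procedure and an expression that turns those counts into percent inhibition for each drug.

A hasty result would credit the drug with every missing fusion event, including those lost through storage of the endosomes. To separate the two causes, write the expected fusion count as

F = D × e × s × (1 − I).

Here D is the docked count, e is the untreated efficiency on fresh membranes, s is the fraction of permissiveness surviving storage, and I is inhibition. The measured efficiency is E = F/D.

1. **Keep s well above zero.** Endosomes frozen at −80 °C can produce malformed membranes for which s is essentially zero while D is unchanged. Then F vanishes whatever I may be, and no calculation can rescue the screen. Agree before the harvest that the endosomes will stay at 4 °C.
2. **Limit the duration.** Under refrigeration, s falls only to around 0.75 within two weeks. Make membranes as required during that period, and isolate again for later work or biological replication.
3. **Measure e.** With fresh material and vehicle, s = 1 and I = 0, so E = e. Confirm that this membrane looks smooth.
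4. **Monitor s.** Each session's vehicle control gives E(control) = e × s. Since D says nothing about s, always check both appearance and control fusion. If fusion collapses, look for accidental freezing.
5. **Cancel s.** For the same day and preparation, E(drug)/E(control) = 1 − I, so I = 1 − E(drug)/E(control). Dividing by the fresh value e would assign an inactive drug an inhibition of 1 − s, or about 25% late in the screen.
6. **Choose D.** To expect N control fusions, record D = N/E(control) particles. At s = 0.75, that is a third more than at the start. Replace the preparation if s drops much further.

The value 0.75 rests on little evidence, and the decline need not be linear. Use it to budget microscope time, and use measured controls for every calculation of inhibition.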